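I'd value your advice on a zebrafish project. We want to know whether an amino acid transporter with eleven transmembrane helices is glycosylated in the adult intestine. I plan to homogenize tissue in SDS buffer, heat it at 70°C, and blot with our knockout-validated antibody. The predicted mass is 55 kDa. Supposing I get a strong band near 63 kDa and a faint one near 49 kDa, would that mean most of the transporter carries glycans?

The natural first move is to call the band above prediction glycosylated and the one below it bare. With a multipass protein, both labels can be wrong. Human HGSNAT overexpressed in HeLa cells has a glycosylated monomer that runs below prediction, and direct SDS extraction with heating gives mainly a discrete higher band, probably an aggregate. Your transporter may not share that behavior or spacing, so check by comparing preparations.

1. Pool the tissue and divide it evenly, so that both routes begin with the same glycoforms.
2. Extract one portion directly in 2% SDS and heat it in reducing buffer as planned.
3. Disperse the other in PBS with 1% protease inhibitor cocktail and freeze-thaw six times. Collect membranes at 100,000 g for 30 minutes at 4°C.
4. Homogenize those membranes in Tris-buffered saline containing 1% dodecyl maltoside and inhibitors. Rotate overnight at 4°C, spin again, and save supernatant and pellet.
5. Denature both overnight at room temperature in reducing sample buffer with 2% SDS. Follow this entire route before trying shortcuts, as it differs from yours in more than temperature.
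6. Run equal tissue equivalents of the heated lysate, gentle supernatant and unheated pellet on one gel. This is the decisive comparison. If 63 kDa gains while 49 kDa loses in the heated lysate, suspect aggregation. Inspect the pellet lane to see whether the mild detergent simply failed to extract the upper species.
7. If the upper band is the same across preparations, it may be real. Treat the gentle extract with PNGase F beside an identically incubated tube without enzyme. Look for the two bands to merge, because a glycosylated aggregate could also move down. A shift in the lower band would show that it carries glycans too.

Call the strong band a glycoform if it survives the change of preparation and converges with the lower band on digestion. Otherwise, answer your question from how the monomer in the gentle extract responds to the enzyme.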